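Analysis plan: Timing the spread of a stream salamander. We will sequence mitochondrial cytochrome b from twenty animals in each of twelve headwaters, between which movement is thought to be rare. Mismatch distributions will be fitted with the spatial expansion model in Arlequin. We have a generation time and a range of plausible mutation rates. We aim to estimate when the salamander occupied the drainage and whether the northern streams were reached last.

A passing fit will not be enough to accept τ as a date. In strongly structured grey mouse lemurs with two nonzero peaks, the model passes yet captures only one, and τ varies severalfold as it follows each site's dominant peak. Because the reach of this effect beyond lemur mitochondrial data is unsettled, we will screen for it.

Observed and fitted curves will be superimposed for each polymorphic headwater and for the pooled drainage. A peak missed by the pooled fit will count if it also occurs within headwaters, since pooling adds between-stream differences.

In that event we will tabulate both peaks and the one each τ follows, without averaging τ or ranking streams by colonization date. Before interpretation, we will simulate successive expansions timed from the peaks and visually compare our data with the mean and 95% envelope of 1,000 single-deme replicates. Agreement will indicate plausibility only.

Provisional ages will be mode × g/(2μL), using peak position, generation time in years, mutation rate per nucleotide per generation and sequence length, with ranges across streams and rates. If no recurring peak is missed, we will report τ conventionally.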